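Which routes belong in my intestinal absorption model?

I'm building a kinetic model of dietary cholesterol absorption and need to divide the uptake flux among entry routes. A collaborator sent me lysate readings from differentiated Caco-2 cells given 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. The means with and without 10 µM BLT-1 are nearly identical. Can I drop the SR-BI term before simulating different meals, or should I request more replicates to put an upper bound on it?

Most people would take one minus the treated-to-vehicle ratio as the SR-BI share, then add replicates to narrow the interval. That would give you a precise value near zero for a probe that can hide the receptor. Under your conditions, expect NBD to remain at roughly 100% of vehicle even though BLT-1 reduces 21-methylpyrenyl-cholesterol uptake by more than 60%.

Keep the term, and ask your collaborator to do the following.

1. Switch to the pyrene probe or radiolabelled cholesterol. This is the change that matters most for your model.

2. Check carrier dependence by giving 5 µM probe for three hours in lipid mixtures with 2 or 5 mM taurocholate. These lie near and above the threshold for mixed micelles. Expect pyrene uptake to climb over tenfold and NBD by less than half. A weak rise suggests that the probe bypasses the carrier.

3. Wash in buffer with 2 mM taurocholate, lyse in 0.5% SDS, and quantify against standards in lysate. Excitation/emission is 330/400 nm for pyrene and 470/530 nm for NBD.

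4. Try BLT-1 on both probes. A pyrene-only decrease supports specificity. If both decrease, check whether that persists without SR-BI before blaming off-target action. If neither does, check inhibitor activity and receptor expression.

5. Size the final experiment from the responsive tracer's effect and variance. Use its inhibited fraction as a provisional model input, and vary it in a sensitivity analysis.

Don't fit your passive term to the existing NBD data without testing carriers, ezetimibe and SR-BI or NPC1L1 knockdown. Ezetimibe at about 50–100 µM can suppress NBD uptake in Caco-2 cells, and deleting SR-BI can suppress it in mouse macrophages.

Finally, my rough figures lack genetic confirmation, and labs get differing results. Have them checked in your collaborator's cells before any become parameters.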